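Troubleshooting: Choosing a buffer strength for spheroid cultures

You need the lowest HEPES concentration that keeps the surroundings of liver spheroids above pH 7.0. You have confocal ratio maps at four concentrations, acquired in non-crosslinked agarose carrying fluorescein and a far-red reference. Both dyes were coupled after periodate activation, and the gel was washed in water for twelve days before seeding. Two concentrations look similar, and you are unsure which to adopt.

These maps arise from all the dye in each pixel, whether attached or loose. After a week or two in water, something like half the fluorescein signal may still be mobile, even with nonfluorescent washes. Unequal loss of the two dyes then shifts the apparent pH, so postpone choosing a buffer.

**Remedy.** Start with cell-free labeled agarose, shielded from light, and use solvent-resistant filters. Per 150 mg dry mass, rinse with water (100 mL), acetone (150 mL) and DMSO (5 mL). Dissolve completely in DMSO (20 mL, about 90 minutes) and precipitate fully with acetone. Filter, rinse with acetone (100 mL) and soak in acetone overnight (200 mL). Filter again, rinse with water (50 mL) and acetone (100 mL), and air-dry for two days.

**Check.** Evidence for this remedy is sparse, so photobleach several 10 µm spots per dye in a recast 1.5% gel, using the old stock as a positive control. Track them for 500 seconds, and one for 1–2 hours. If (plateau − postbleach)/(prebleach − postbleach) exceeds zero beyond noise, repurify. Otherwise, recalibrate and repeat the HEPES series.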